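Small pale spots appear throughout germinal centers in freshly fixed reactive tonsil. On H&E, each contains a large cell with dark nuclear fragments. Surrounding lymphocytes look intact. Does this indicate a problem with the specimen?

No, this is the expected appearance of a reactive tonsil. The large cells are almost certainly tingible body macrophages, and their pale cytoplasm against the darker lymphocytes produces the familiar "starry sky" pattern. Germinal center B cells divide rapidly, and many die by apoptosis during selection. The dark fragments are their nuclear remains, which the macrophages have engulfed.

The reassuring features are that the debris sits inside cells, the spots lie within germinal centers, and the neighboring lymphocytes are intact. Delayed or poor fixation would cause more widespread smudging and loss of nuclear detail, often worst in the middle of the block. Necrosis would give confluent patches of pink ghost cells and loose debris, sometimes with neutrophils.

For a quick check at low power, look for follicles of varying size with preserved mantle zones. Well oriented germinal centers should show dark and light zones, with these macrophages usually most obvious in the dark zone. Some follicles will appear unpolarized simply because of the plane of section.

You can carry on without changing your processing or ordering extra stains. If you want to demonstrate what the cells are, CD68 will highlight the cytoplasm around the fragments. If you later measure cell death with cleaved caspase-3 or TUNEL, score germinal centers separately, since they are normally positive and make a useful internal control.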